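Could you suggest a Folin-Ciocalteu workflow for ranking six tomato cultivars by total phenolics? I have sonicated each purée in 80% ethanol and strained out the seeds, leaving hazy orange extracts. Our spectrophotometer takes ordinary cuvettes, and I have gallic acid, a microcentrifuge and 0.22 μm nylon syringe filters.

Develop the colour before removing the haze. Particles can retain reactive compounds despite sonication, so spinning or filtering first may lower your values unevenly and reorder the cultivars.

Resuspend each extract, pipette it cloudy and complete the Folin reaction. Then pass the mixture through your nylon filter and read promptly at 760 nm. Give standards and blanks identical timing and filtration.

Early clearing can cost a fifth to a third of the signal. Evidence across materials is thin, so try both orders on a few split tomato extracts.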